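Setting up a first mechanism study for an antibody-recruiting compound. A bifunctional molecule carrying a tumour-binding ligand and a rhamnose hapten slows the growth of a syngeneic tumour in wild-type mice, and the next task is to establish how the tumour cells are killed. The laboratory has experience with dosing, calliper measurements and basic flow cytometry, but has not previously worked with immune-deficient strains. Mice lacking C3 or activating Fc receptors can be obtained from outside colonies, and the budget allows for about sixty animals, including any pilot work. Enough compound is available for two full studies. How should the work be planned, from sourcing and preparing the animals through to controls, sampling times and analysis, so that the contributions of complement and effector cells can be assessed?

I would compare compound with vehicle in wild-type, C3 knockout and FcR common gamma chain knockout mice, all given one batch of polyclonal anti-rhamnose antibody, starting a day before dosing. Laboratory mice usually have little of their own, and C3 knockouts respond poorly to immunisation, so unequal antibody could masquerade as a mechanism. Matching titres is not enough, because IgG subclasses recruit effectors differently.

Order mice on the tumour's background, matched for age and sex, with littermates or wild-types of the same substrain. Allow two to three months for approvals, quarantine and sourcing antibody. Both knockouts do well in clean, individually ventilated cages. Confirm genotypes on arrival.

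Spend twelve mice on a pilot checking tumour take, sampling and that the antibody dose slows growth only with compound, leaving 48 for six groups of eight. This will detect only large effects, so check power against your existing data. Buy in pooled immune serum or purified antibody if you can, as donors would count towards your sixty. If supply is short, immunise all groups and give every mouse the same top-up. A typical immunisation is rhamnose-ovalbumin in adjuvant, given three times a fortnight apart. Measure IgM and IgG subclasses on rhamnose-BSA, since IgM favours complement whereas Fc gamma receptors require IgG.

Keep the established tumour inoculum and dosing, randomise within genotype by titre and tumour size, and measure blind three times weekly. Bleed before treatment and at the endpoint. Take pilot tumours 24 to 72 hours after dosing to assess bound antibody, C3 deposition, NK cells, macrophages and neutrophils, since endpoint tumours reveal little about initial killing.

Analyse log tumour volume with a mixed model, testing whether the treatment effect differs by genotype. With antibody equalised, lost benefit in gamma chain knockouts implicates Fc receptor-bearing cells, while loss in C3 knockouts implicates complement, through either lysis or opsonisation. Retained benefit in both suggests redundancy or direct ligand activity. Generous antibody could mask a modest contribution, so report retained benefit as "not required under these conditions".

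Alongside, test killing in vitro with fresh versus heat-inactivated serum and with macrophages or NK cells, including ligand-only and free rhamnose controls. Reserve the remaining compound for a follow-up depleting the implicated effector acutely in wild-types, which avoids the knockouts' developmental differences.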